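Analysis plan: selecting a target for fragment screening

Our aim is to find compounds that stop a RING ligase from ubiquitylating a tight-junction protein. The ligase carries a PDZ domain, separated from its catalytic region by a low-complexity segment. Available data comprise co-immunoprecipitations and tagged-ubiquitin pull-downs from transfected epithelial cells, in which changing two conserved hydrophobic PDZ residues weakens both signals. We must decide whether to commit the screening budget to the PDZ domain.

The decision will rest on a construct lacking just the PDZ fold and retaining the low-complexity segment, which may support binding. The existing mutant cannot establish necessity, because its damaged domain might impair the remaining protein.

We will compare binding and ubiquitylation with wild-type, vector-only and inactive-RING samples at similar expression. If the deletion retains both, we will withhold the budget, as the domain is dispensable in this system. If it loses function, screening will proceed only after a second boundary gives the same answer and self-ubiquitylation proves intact.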